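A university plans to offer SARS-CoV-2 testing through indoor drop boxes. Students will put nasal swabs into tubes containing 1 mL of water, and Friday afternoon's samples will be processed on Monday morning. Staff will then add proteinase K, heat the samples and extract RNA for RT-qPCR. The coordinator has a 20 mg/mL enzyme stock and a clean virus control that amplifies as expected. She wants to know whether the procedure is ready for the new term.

The telling detail is that nasal material sits all weekend with nothing to restrain its RNases, a condition the clean control never faces.

**1. What should she change first?**

She should move the enzyme into kit assembly, including 20 µL of stock in each 1 mL of nuclease-free water solution. At this 0.4 mg/mL concentration, viral RNA lasts roughly three days at room temperature, probably through digestion of RNases. Monday's addition cannot undo weekend damage.

**2. Will the enzyme survive while kits await use?**

Yes, she can allow about a fortnight without buffer or refrigeration. Evidence is modest, so she should let dilutions of old and new enzyme digest BSA for one hour and compare disappearance of the 66 kDa gel band.

**3. What happens on Monday, and what needs validating?**

Staff leave the caps on, incubate for 30 minutes at 37°C and 30 at 75°C, and then extract. Samples count as infectious until that treatment is validated locally. Before launch, she should test weakly spiked nasal fluid over three days at the warmest box temperature and confirm performance with paired patient swabs.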